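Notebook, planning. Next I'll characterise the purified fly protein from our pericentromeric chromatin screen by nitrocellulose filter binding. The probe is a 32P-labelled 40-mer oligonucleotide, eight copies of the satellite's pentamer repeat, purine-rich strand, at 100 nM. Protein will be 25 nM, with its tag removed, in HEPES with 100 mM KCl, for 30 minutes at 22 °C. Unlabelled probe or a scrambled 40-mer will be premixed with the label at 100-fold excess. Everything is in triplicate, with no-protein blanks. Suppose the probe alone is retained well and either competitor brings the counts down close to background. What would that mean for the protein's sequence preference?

My first instinct would be to write "binds DNA without sequence preference", so I should check what else could give those counts. Purine-rich single strands can stick to nitrocellulose, and cold DNA might suppress that sticking, but my no-protein blanks would expose it. The tag is gone, so it cannot be supplying a nonspecific binding surface. Neither worries me much.

The competitor dose matters more. I would have 10 µM cold DNA against 25 nM protein. If the probe is saturating, the fraction of signal remaining is roughly the fold preference divided by that preference plus 100. A tenfold preference leaves about 9%, which could pass for background, whereas a hundredfold preference leaves half. Weaker binding would leave more. Premixing also means I am not simply watching a preformed complex fail to dissociate. So the result would argue against a very large preference over this particular scramble, while leaving a modest one open.

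But how different is the scramble? Shuffling preserves composition, and this repeat has very little to shuffle. For a pentamer such as AAGAG, I would get another all-purine strand, with 24 As and 16 Gs, full of AAG, AGA and GAG. Across 36 five-base windows, I would even expect about one intact pentamer by chance. A protein that reads a few bases, or simply purine runs, could bind both oligos well while rejecting most other DNA. That is the explanation I cannot dismiss, because my supposed nonspecific competitor may carry the very feature being recognised.

I would therefore read the result as competable binding to single-stranded DNA, with sequence preference unresolved. I am confident it could not establish indifference to sequence, although the protein may still prove indifferent. I'll add a mixed-base 40-mer chosen to lack purine runs, repeat fragments and stable hairpins, and titrate all three competitors from equimolar to 100-fold excess. Their half-competition points should distinguish a preference for the repeat, a preference for purine-rich sequence and general binding.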